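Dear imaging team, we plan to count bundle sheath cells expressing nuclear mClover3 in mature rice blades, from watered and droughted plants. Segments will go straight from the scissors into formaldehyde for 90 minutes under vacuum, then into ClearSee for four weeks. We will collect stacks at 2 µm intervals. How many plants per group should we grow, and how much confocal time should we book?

Most people would worry that old blades will stay cloudy, but your four weeks allow for that.

Before choosing a sample size, consider that the thing you count must first sit through a treatment designed to remove material. Such treatments can also take whatever is poorly secured, and its absence then looks biological. When cells growing out of heart tissue are harvested with a protease in serum-free medium, the enzyme probably removes the dish's adhesive coating too, and productive tissue seems exhausted.

Your clearing bath is the harsh treatment, and the reporter is at risk. Expect an undercount, probably of the dimmest nuclei first, so that a drop in brightness under drought could look like cells switching off. Extra plants would only make the wrong count more precise.

Survival in ClearSee depends on the protein and its fixation. Ninety minutes serves mTurquoise2, mKOκ and tdTomato, but mClover3 needs more, possibly because fixative enters the blade poorly. Scrape the upper surface two or three times with a razor, then fix 5 mm segments for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. Cycle the vacuum five times initially and every 15 minutes thereafter. Book a pilot comparing live scraped, freshly fixed and cleared pieces of a positive leaf. Once signal holds, use the variation among plants prepared this way to set your numbers.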